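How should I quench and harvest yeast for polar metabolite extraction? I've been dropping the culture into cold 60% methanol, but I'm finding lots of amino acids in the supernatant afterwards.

Switch to pure methanol at a higher ratio, since yeast are known to leak amino acids into cold 60% methanol.

1. Squirt 1 mL of culture into at least 5 mL of methanol at −40 °C or colder, mixing immediately. This keeps the final methanol above 80%.
2. Spin for three to five minutes at about 4,000 g and −20 °C in a prechilled rotor. Decant promptly and skip washing if you can, because leakage grows with contact time.
3. Add internal standards and 2 to 5 mL of preheated 75% ethanol, vortex and hold in a 95 °C bath for three minutes.
4. Chill, spin, dry the extract and store it at −80 °C.

In rich or amino acid supplemented medium, I'd use fast filtration to reduce carryover. Collect 2 to 5 mL on a 0.45 µm nylon filter, rinse briefly with amino acid free medium at growth temperature, and plunge it into 40:40:20 acetonitrile, methanol and water at −20 °C, all within 30 seconds. This suits amino acids, though direct quenching preserves fast-turnover glycolytic intermediates better.

On your next run, also analyse filtrate from unquenched culture, since those amino acids may already be in the medium. After correcting for dilution, only the excess in the quench supernatant is leakage.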